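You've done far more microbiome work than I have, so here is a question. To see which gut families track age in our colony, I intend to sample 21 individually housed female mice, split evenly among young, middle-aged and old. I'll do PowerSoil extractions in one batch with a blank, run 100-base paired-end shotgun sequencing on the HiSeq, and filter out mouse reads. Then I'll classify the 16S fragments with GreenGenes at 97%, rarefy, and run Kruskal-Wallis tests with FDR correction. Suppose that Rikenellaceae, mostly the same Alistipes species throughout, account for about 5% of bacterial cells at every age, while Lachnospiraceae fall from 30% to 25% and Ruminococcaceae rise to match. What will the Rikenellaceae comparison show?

I need to work out whether a constant share of cells will give a constant share of 16S reads. Bacteria carry different numbers of ribosomal operons, so 5% of cells need not read as 5%. But with mostly the same Alistipes species at every age, its copy number, extraction efficiency and ease of classification stay about the same. Those biases shift all three groups together. Shotgun sequencing also avoids the primer bias of 16S amplicons.

The denominator could still move, because Rikenellaceae are measured against everything else. Here, five percentage points of cells pass from Lachnospiraceae to Ruminococcaceae. If I allow, roughly, a difference of two copies per genome between those families and a community average of four, the total 16S pool changes by 0.1 in 4, or about 2.5%. That would move a reading of 5% by only about 0.1 percentage point. Differences in lysis or assignment between the two families are similarly diluted, since so little of the community is changing hands. To stand out with seven mice per group, the shift would probably need to be tens of percent in relative terms, given ordinary variation between animals.

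I also wonder about depth, since only a small fraction of shotgun reads are 16S. Even a few thousand classified fragments per mouse would give around a hundred for this family, though, and rarefying adds noise without creating an age trend.

I expect Rikenellaceae to show overlapping abundances in the young, middle-aged and old mice, with no significant Kruskal-Wallis result after FDR correction. The common level may sit somewhat away from 5%, but the comparison should correctly show no association with age.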